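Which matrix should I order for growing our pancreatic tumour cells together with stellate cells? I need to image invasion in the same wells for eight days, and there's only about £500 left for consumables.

I'd order rat tail collagen I, acid extracted rather than pepsin treated, from Corning or ibidi, for example. It resembles pancreatic stroma, supports invasion by both cell types, and 100 mg should cost well within your budget. Choose a stock of at least 4 mg/mL if you can.

Neutralise it on ice with 10x medium and NaOH to about pH 7.4, at a final 2.5 to 3 mg/mL. In a 96-well plate, set a 30 µL base layer, then add one preformed spheroid in another 50 to 70 µL. Allow 45 minutes at 37°C before adding medium, and feed gently every two days.

Your main risk over eight days is stellate cells contracting the gel, which may only show after several days. Start with about 1,000 cells per spheroid at two tumour cells per stellate cell, fill the whole well rather than making domes, and pilot a few wells for the full period. If they pull away, reduce the stellate cells or coat the wells with polydopamine.

If your tumour cells are organoids, mix in 20 to 25% growth factor reduced Matrigel or Cultrex, buying a small vial only after pricing the collagen and plates. Pure Matrigel usually gives much less invasion in ordinary medium. If contraction persists, though, you could try it at 4 mg/mL, encouraging invasion with complete Endothelial Cell Growth Medium 2 mixed 1:1 with stellate-conditioned medium. That is adapted from head and neck cultures and may not transfer, so test borrowed reagents before buying.

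Use stable fluorescent labels if you have them, because stellate cells often invade first and brightfield won't reliably distinguish the two.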